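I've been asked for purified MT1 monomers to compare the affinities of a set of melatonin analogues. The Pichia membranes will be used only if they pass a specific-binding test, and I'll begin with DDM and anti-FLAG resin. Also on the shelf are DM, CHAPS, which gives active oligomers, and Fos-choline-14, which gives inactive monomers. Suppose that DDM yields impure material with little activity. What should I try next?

The first thought would be that the yeast made no functional receptor, but the membrane test will have excluded that. What remains is a choice among detergents, with a middling one that fails and two extremes that each do half the job. Pairing the extremes makes sense, and after losing activity I would be inclined to lean heavily on the safer one. But a detergent that keeps proteins working in clusters is probably leaving part of the membrane undissolved. Making it the bulk of the mixture risks buying activity at the price of separation.

For MT1, DM does no better than DDM, so the pair is CHAPS and Fos-choline-14. With CHAPS in four- to fivefold excess I would get oligomers or aggregates, and could end up reporting affinities for clusters as though they belonged to single receptors.

My next attempt will therefore use CHAPS sparingly. At 0.1% it preserves binding, and its critical micelle concentration of about 0.5% is no obstacle while Fos-choline-14 furnishes micelles. I'll extract membranes at 2 mg/mL protein with 0.25% Fos-choline-14 and 0.1% CHAPS, adding 1 µM D600 and cholesteryl hemisuccinate at a tenth of the detergent weight. Both columns will run in 0.1% of each detergent. If binding in the monomer fraction needs improving, I'll titrate CHAPS and leave Fos-choline-14 fixed, keeping it at least equal by weight throughout purification.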